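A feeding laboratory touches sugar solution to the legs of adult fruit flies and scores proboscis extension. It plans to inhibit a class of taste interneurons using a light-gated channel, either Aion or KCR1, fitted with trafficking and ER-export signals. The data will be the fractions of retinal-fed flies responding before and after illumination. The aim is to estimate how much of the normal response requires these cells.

Let B be the normal response probability, and let f be the fraction of it that requires the neurons. In a simple linear model, suppose expression alone removes a fraction d of their function, while light removes all of it.

The unlit response is U = B(1 − fd), and the lit response is L = B(1 − f). The usual subtraction therefore gives U − L = Bf(1 − d).

The desired quantity is Bf. If expression has already removed half the function, subtraction recovers only half the contribution, yet may still be significant. Since B − U = Bfd, genetic controls that estimate B expose the missing part.

Therefore, compare unlit, retinal-fed flies with driver-only and effector-only controls. If they differ, exclude stray light, close Aion with 595 nm light, and retest. Lower expression if the gap persists, while confirming adequate inhibition and recovery.

The value of d depends on the construct. Start Aion at 5xUAS, since that can suffice and 20xUAS can damage the baseline. This rests on one larval cell type, so adults need checking. Start KCR1 with its validated 20xUAS lines, which can preserve unlit behavior.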